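A treatment that changes how a signal is made will seem to change whatever the signal reports. Block nuclear import with importazole, and a plasmid-encoded protein can dwindle throughout the cell, possibly because its expression needs import too. Its loss from the nucleus then overstates the transport defect.

Or damage DNA with a conventional dose of peroxide, and watch a luciferase sensor of the cell's response. The light is suppressed although the response is there, possibly because oxidation interferes with the luciferase. Each treatment has reached the reporter.

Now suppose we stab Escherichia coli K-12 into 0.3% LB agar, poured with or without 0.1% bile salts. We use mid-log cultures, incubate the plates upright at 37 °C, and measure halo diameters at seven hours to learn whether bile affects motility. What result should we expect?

Once again we are treating the reporter along with the subject, so either could shift the reading. Our reporter is the agar, which turns swimming into distance. Those other signals fell, but analogy can't give us the direction here. Expect wider halos, possibly with no improvement in swimming.

That is because even 0.1% bile salts can soften this agar, probably easing the cells' passage. The evidence is thin and the size unknown. So pour bile gels at 3.0, 3.5, 4.0 and 4.5 g agar per litre, and match the control by bead sinking. Pre-exposure followed by bile-free plates avoids softening, but may miss a fading response. Give most weight to swimming filmed in broth, with and without bile.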